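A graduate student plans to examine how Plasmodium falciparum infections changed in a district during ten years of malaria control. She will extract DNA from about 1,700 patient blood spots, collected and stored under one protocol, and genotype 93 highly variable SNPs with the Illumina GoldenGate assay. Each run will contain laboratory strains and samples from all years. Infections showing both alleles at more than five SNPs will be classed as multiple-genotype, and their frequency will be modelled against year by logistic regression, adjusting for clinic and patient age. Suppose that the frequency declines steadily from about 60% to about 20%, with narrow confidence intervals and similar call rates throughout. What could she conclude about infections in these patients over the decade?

At the moment of sampling, a parasite is either circulating, usually as a ring stage, or stuck to a vessel wall during the later part of its roughly 48-hour cycle. A clone that is mostly sequestered, or greatly outnumbered, can be missed. This makes the measured frequency an underestimate, but it would create a trend only if detection worsened greatly over time. Going from 60% to 20% would require two thirds of previously detectable mixtures to become invisible. Sequestration should operate similarly each year, and a shift in parasite density large enough to do this is unlikely with stable call rates and adjustment for clinic and age.

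Once on the paper, the parasite dries and dies within hours. It has no opportunity for meaningful growth or competition, and recombination occurs in the mosquito, so the mixture of genomes is effectively fixed at collection. Blood stages are haploid, which means that two alleles at many SNPs indicate more than one genotype. The threshold of more than five SNPs guards against occasional miscalls.

The DNA then waits for up to ten years. Damage could cause a minor allele to drop out, but this would hide mixtures in the oldest spots and so flatten the observed decline. To exaggerate it, ageing would have to produce false mixed calls at six or more SNPs in about half of the old single-genotype samples while leaving call rates intact, which is implausible. Including all years in each run also prevents assay drift from masquerading as time.

She could conclude that detectable multiple-genotype infections became much less common among these patients, falling to about a third of their initial frequency. The likeliest explanation is reduced transmission, with less superinfection and fewer genotypes delivered together by one mosquito. This is consistent with successful control, although the trend alone neither proves that the programme caused it nor measures the size of the fall in transmission.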